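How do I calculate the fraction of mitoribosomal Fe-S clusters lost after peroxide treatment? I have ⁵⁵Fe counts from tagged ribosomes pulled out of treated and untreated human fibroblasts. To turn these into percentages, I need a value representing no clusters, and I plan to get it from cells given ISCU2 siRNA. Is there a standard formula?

That zero could exceed your untreated value. ISCU2 depletion drives mitochondrial iron accumulation, which can raise pull-down counts despite cluster loss. Instead, knock down the ligating subunits for all the clusters, and confirm that counts approach those of an unrelated tagged mitochondrial protein.

Using counts per input protein, the fraction lost is (untreated − treated)/(untreated − subunit knockdown). Require comparable lysate ⁵⁵Fe per milligram everywhere, including after peroxide, and blot for ribosome recovery. Reports of the rise are sparse and inconsistent, so test whether ISCU2 siRNA increases your own lysate and control-resin counts.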